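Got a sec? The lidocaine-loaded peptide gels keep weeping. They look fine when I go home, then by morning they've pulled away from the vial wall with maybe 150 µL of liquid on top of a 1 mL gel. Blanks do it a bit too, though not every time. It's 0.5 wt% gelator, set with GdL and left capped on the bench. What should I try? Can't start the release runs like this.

That's syneresis, and I'd try less GdL first. It keeps acidifying overnight, and as the fibres lose their charge the network can contract. Since blanks weep too, the gel is probably borderline already, with protonated lidocaine screening the remaining charge.

Measure the pH of the expelled liquid, then set up loaded gels and blanks with 50, 75 and 100% of your usual GdL. Choose the lowest dose that sets properly, usually finishing just below the gelator's apparent pKa. Match the starting pH after adding drug, because lidocaine free base consumes acid whereas the hydrochloride can lower the pH.

The network may also be too sparse, so try 0.75 and 1 wt% alongside, adjusting GdL to reach the same pH. Include one with half the lidocaine, and if only that improves, loading is your limit. Keep everything at a steady temperature in identical vials, since overnight swings and wall adhesion could explain the erratic blanks. Weigh the expelled liquid at 24 and 48 hours to compare them.

If they still weep, let shrinkage finish, remove and assay the liquid, and subtract that lidocaine from the loading, or it will look like burst release. Cast directly in the release vessel too, as handling squeezes out more.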